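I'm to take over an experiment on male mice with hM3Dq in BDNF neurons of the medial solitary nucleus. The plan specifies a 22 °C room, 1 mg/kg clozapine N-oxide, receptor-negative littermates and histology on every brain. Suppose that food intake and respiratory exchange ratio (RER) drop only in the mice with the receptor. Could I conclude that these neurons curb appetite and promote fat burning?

Everything would rest on one level of artificial drive. A system pushed hard enough can enter a different state altogether, and the things I happen to measure will move along with everything else.

For these mice that state resembles torpor, with little eating and a reliance on fat. The littermates and histology wouldn't expose it, because it arises from the very neurons we're targeting. And RER only tells me fat's share of the fuel. If total expenditure sinks, I could announce increased fat burning when no extra fat is burned.

So I couldn't draw that conclusion. At 1 mg/kg, these cells are probably driven hard enough that part of both drops is general metabolic suppression. I'll add 0.03, 0.1 and 0.3 mg/kg alongside vehicle, plot expenditure by the hour, and measure temperature beforehand and after 2 and 24 hours. My claims will come from the smallest effective dose that leaves expenditure and temperature intact, which I expect to be near 0.03 mg/kg. With only the high dose, I'd have to state that torpor-like suppression wasn't excluded.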